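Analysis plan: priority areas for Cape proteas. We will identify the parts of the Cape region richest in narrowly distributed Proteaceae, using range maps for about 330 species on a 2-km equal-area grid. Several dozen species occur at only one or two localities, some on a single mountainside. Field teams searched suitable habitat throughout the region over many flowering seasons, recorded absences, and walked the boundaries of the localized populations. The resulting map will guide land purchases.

**Choice of weight.** Weighting species by inverse range area misleads when many ranges are merely buffers around one or two specimens. Those areas are usually too small, so places that collectors happened to visit score as centers of endemism. Broad-scale maps of such groups need a large constant added to each area, starting near 60,000 km².

Our small ranges have surveyed boundaries and recorded absences around them. A protea mapped on one mountainside can be taken as confined to it and deserves its high weight. We will therefore use plain 1/A. A large constant would give nearly equal weights to species occupying 10 and 1,000 km², discarding a real difference that matters for land purchases.

**Procedure.** We will calculate each species' total range area A in km², sum 1/A over the species present in each cell, and designate the highest-scoring 10% of land as priority areas.

**Reporting.** We will present this map beside ordinary species richness and name the species contributing most to each priority area.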